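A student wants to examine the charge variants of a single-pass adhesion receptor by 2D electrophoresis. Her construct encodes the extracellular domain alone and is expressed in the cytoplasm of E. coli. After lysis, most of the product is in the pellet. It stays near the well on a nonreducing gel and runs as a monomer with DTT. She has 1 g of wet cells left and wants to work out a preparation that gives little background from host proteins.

Most people would first wash the pellet with Triton X-100, and the way this pellet forms shows that they would be right.

Misfolded chains pack into dense inclusion bodies, where disulfides can form on exposure to air. These bodies sediment along with fragments of cell envelope. Triton dissolves much of the contaminating membrane while leaving the bodies largely intact. What remains is held together by noncovalent contacts and disulfides, so dissolving it takes both a denaturant and a reductant.

This reasoning can fail for disulfide-linked aggregates anchored in yeast membranes. Triton can enlarge those until they resist reducing focusing buffer, probably because uncovered transmembrane segments stick together. Such membranes should be dissolved directly or washed without detergent. Her construct, however, is only the extracellular domain, made in bacterial cytoplasm. It has no transmembrane segment to uncover, so the usual steps follow.

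1. Lyse the cells thoroughly in 10 mL of cold 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, sonicating until the lysate is no longer viscous.
2. Collect the inclusion bodies at 16,000 × g for 15 minutes at 4°C.
3. Wash twice in the same buffer with 1% Triton X-100, spinning as before.
4. Rinse once without detergent and once with water, since salt disturbs focusing.
5. Drain, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. Use more buffer for a bulky pellet.
6. Spin at 16,000 × g for 45 minutes at 20°C and keep both fractions.
7. Dilute the supernatant to suit the strip, add ampholytes to 0.5%, and focus.

To measure recovery, boil the final pellet in 4% SDS with DTT and immunoblot equal proportions of both fractions. Divide the supernatant signal by the sum of the two.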